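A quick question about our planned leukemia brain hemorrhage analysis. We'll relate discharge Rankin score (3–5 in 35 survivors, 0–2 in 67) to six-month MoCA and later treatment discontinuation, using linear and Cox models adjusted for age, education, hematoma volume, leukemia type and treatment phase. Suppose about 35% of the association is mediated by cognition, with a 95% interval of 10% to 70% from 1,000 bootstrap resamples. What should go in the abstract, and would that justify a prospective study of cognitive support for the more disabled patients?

The first thing I look at is the interval. With 102 survivors, 35 of them in the more disabled group, a proportion mediated will be imprecise because it is a ratio of two uncertain estimates. A range of 10% to 70% means cognition could account for a small part of the association or most of it. That would matter if you wanted to claim it is the main pathway, but the interval excludes zero, and the decision to study it further does not need a precise share.

Next I wonder whether poor cognition and stopping treatment could both simply reflect a worse bleed or worse leukemia. You have adjusted for the main candidates in hematoma volume, leukemia type and treatment phase, along with age and education. The order is also right, with disability measured first, cognition second and discontinuation afterwards. Some residual confounding is possible, as in any observational cohort, so I would use the language of association. It is no reason to hold back a prospective study, which is how you would learn whether supporting cognition actually keeps people on treatment.

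For the abstract, I would write: "Among 102 survivors of brain hemorrhage with leukemia, six-month MoCA mediated an estimated 35% (95% bootstrap CI 10–70%) of the association between discharge disability (Rankin 3–5 versus 0–2) and subsequent treatment discontinuation, after adjustment for age, education, hematoma volume, leukemia type and treatment phase." Put the number of discontinuations and the total, direct and indirect effects with their intervals beside it, and conclude that cognitive impairment may partly explain the association.

And yes, that would justify a prospective study of cognitive support in the Rankin 3–5 patients. I would start with a randomized pilot, with treatment continuation as the clinical outcome, and size the later trial on a clinically worthwhile difference.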